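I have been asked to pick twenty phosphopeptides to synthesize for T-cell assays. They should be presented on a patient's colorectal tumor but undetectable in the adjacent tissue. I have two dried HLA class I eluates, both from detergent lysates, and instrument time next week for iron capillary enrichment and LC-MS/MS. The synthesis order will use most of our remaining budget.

My shortlist depends on trusting absences. C18 could drop hydrophilic peptides and carry along signal-suppressing detergent, making a normal ligand look tumor-specific. I'll use hydrophilic interaction cleanup, with phosphopeptide standards spiked into both tubes to reveal unequal losses.

DNA could block my capillary, so each sample first gets 5 U Benzonase in 100 µL of 20 mM Tris (pH 8), 2 mM MgCl₂, for an hour at 37 °C.

After drying, I'll add 10 µL of 200 mM ammonium formate (pH 3), then 90 µL acetonitrile. That goes onto a 10 µL polyhydroxyethyl aspartamide tip equilibrated in matching solvent. I'll wash with 100 µL of that solvent and elute twice with 100 µL of 50% acetonitrile/0.2% acetic acid.

Before Fe-NTA, I'll dry thoroughly from methanol and esterify twice in the hood (80 µL anhydrous 3 M methanolic HCl), drying after only 15 minutes each time to limit side products.

The cleanup's benefit for phosphopeptides specifically is unproven, so I'll inspect my standards before ordering anything.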